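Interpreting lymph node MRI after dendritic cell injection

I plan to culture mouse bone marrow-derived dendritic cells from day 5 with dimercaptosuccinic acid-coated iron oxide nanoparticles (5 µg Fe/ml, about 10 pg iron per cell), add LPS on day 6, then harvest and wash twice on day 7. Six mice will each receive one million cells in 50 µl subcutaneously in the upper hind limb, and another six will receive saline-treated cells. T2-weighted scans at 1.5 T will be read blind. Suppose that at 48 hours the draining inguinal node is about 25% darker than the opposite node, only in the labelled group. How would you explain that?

Start with how much iron could reach the node. A million cells carry about 10 µg, and if roughly 1–3% migrate over two days, they deliver 100–300 ng. In a node of a few microlitres, that is around 1 mM iron. A 25% signal loss at a 60 ms echo time needs only about 5 per second of extra relaxation, which tens to hundreds of nanograms can plausibly supply, allowing for clustering and partial volume.

Free particles could also drain there, but few should be injected. Supplying 10 µg takes at least 2 ml of your medium, so uptake may substantially deplete it. Even undepleted, with two washes each diluting roughly fiftyfold, it would contribute about 0.1 ng in 50 µl, a thousandth of the cellular delivery. Pelleted aggregates would survive washing, but drain poorly.

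Iron from dying cells is a stronger competitor, since most injected cells stay behind and escape of 1% of their load would matter. However, that iron is packed in endosomes and debris that local macrophages tend to retain, so it probably contributes a minority at 48 hours.

I would read the darkening as migration of labelled dendritic cells to the draining node. The unlabelled group argues against inflammation alone. Iron staining alongside a donor marker in the paracortex would confirm this, although 25% darkening cannot be converted directly into a cell count.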